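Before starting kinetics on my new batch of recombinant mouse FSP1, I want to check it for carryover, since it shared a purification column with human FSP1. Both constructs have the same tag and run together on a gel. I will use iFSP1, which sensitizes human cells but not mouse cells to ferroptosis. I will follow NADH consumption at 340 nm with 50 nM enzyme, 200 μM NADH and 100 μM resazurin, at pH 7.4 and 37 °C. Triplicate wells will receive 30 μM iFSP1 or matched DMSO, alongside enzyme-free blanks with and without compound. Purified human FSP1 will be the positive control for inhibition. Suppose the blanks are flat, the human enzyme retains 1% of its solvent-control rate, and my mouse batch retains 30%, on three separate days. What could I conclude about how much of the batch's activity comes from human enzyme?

If the mouse enzyme were untouched by iFSP1, the arithmetic would be simple. The batch loses 70% of its rate and pure human enzyme loses 99%, so about 71% of the activity would be human. That would be a remarkable amount of carryover from a shared column, unless my mouse protein were mostly inactive, and it makes me look closely at what the calculation assumes.

The measurement itself seems sound. Flat blanks exclude appreciable enzyme-independent NADH loss, and constant absorbance from the compound would not change a slope. Matched DMSO accounts for the solvent, the human control shows that the inhibitor works, and agreement across three days makes a pipetting accident unlikely. I believe the 70% inhibition.

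But do I know that pure mouse FSP1 resists 30 μM iFSP1 in this assay? My evidence for selectivity comes from cells, where uptake, protein binding, spare enzyme capacity and other defenses against ferroptosis all affect the outcome. Mouse cells might survive with their FSP1 substantially inhibited. Here I am exposing purified protein to a 600-fold molar excess of compound, with an artificial electron acceptor. An inhibitor could strongly prefer the human enzyme and still inhibit the mouse one at that concentration, and none of my controls tests this.

That missing value determines the answer. If pure mouse enzyme retains all its activity, the human share is about 71%. If it retains half, the share is about 41%. If it retains 30%, my result is exactly what a clean batch would give. Repeating the assay cannot distinguish these cases, and neither can the tag or the gel.

I can conclude only that the human contribution lies somewhere between zero and roughly 70%, so I have not demonstrated contamination. I suspect direct inhibition of the mouse enzyme, though that rests on plausibility alone. I would keep the batch and postpone the kinetics until I have titrated iFSP1 against it, alongside the human enzyme and a small mouse preparation purified on fresh resin.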